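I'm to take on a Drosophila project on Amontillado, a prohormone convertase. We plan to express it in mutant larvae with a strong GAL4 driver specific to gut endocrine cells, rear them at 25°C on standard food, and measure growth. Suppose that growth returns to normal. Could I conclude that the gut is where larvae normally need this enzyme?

I'd be inferring a local requirement from an abundant supply of something that cells can discharge. Such a product might substitute for what is ordinarily made far away. Gut-made enzyme could conceivably process a neuronal precursor, and I'd credit the gut with the brain's job.

There's some precedent in C. elegans, where intestinal convertase can prevent dauers at least as well as neuronal convertase, despite key substrates being detected only in neurons. Secretion is just a proposed explanation, and labs' results are mixed, with other traits rescued only from specific neurons. For flies I have only a suspicion.

I could claim sufficiency at that dose. To go further, I'll map enzyme and candidate substrates separately, then try neurons and a tissue lacking the enzyme, using siblings without the rescue transgene as controls. I'll also test single-copy expression without GAL4 amplification. Above all, I'll remove the enzyme from gut endocrine cells and neurons separately, and see which loss impairs growth.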